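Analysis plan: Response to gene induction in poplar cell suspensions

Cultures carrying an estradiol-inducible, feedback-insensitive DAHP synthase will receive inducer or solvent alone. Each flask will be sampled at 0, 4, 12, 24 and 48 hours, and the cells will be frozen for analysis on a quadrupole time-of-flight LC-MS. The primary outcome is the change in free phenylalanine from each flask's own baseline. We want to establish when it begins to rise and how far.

Induction may build up arogenate, which ordinary aqueous partitioning converts to phenylalanine. Baseline subtraction cannot remove an error that grows after induction.

We will therefore partition all methanol:chloroform extracts with cold pH 10 buffer (1% 2-amino-2-methyl-1-propanol), freeze-dry the upper phases and resuspend them in 80% methanol containing 1 mM NaOH.

Accurate mass cannot distinguish phenylalanine from the identical ions that arogenate forms in the instrument. We will resolve the compounds by zwitterionic HILIC and calculate the outcome solely from the negative m/z 164.071 peak at the standard's retention time, reporting the later peak separately as arogenate.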